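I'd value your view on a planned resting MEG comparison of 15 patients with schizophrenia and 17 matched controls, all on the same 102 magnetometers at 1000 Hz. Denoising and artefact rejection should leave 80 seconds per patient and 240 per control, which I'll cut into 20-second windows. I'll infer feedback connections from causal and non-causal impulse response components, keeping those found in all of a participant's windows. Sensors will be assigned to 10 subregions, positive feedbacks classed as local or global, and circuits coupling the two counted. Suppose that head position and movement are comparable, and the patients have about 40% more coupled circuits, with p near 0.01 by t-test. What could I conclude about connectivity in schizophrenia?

Let's write down what a connection must do to be counted. A patient's 80 seconds gives four windows, and a control's 240 gives twelve. Because we keep only connections found in every window, a patient's connection must pass four tests and a control's must pass twelve. Each extra window can only remove connections.

How much could that matter? Suppose we have identical brains and detect a connection in 95% of windows. Treating windows as roughly independent, it survives about 81% of the time in patients and 54% in controls, which is already a 50% excess. At 90% detection, the figures are 66% and 28%. Correlated windows and very stable connections would soften this, but resting MEG is noisy and variable, and a coupled circuit needs several connections to survive together, which compounds the effect. We could easily get 40% this way, in exactly the direction seen. The small p value doesn't help, because the t-test detects a systematic counting bias as readily as a biological difference.

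We might also wonder whether the result is peculiar to impulse response inference. Sensor-level estimates do have limitations, but the same estimator on the same sensors and window length should make broadly similar errors in both groups. It would need a group-specific error to create the gap, and we have less reason to suspect that. Another estimator with the same all-windows rule would inherit the same bias.

So we can't conclude that schizophrenia involves more coupled circuits, since unequal data length is the likeliest explanation for the excess. We should rerun with four windows per person, drawing repeated subsets from the controls with temporal spacing similar to the patients' and averaging the counts. We should expect control counts to rise and the gap to shrink or vanish. Only a difference surviving that matching would be evidence of altered connectivity.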